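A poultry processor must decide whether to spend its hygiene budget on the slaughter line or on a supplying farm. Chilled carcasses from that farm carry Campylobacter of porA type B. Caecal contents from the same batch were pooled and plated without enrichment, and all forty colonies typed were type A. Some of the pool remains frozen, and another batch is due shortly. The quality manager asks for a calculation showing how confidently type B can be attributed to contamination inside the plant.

The attribution depends on B having been scarce or absent in the arriving birds, so consider how the picks arose.

Let B have caecal frequency p. Let a and b be the chances that a cell of A or B yields a pickable colony. With only these types present, B's expected share of picks is

f = pb / [pb + (1 − p)a].

Forty picks miss B with probability (1 − f)^40. Setting this to 0.05 gives an upper limit of about 7.2% on f. That equals a limit on p if a = b, but when b is much smaller, B can dominate the gut and still escape picking. More colonies tighten the limit on f without revealing b/a. Abundant caecal types often do escape, even while growing on the plate, so p needs a measurement that bypasses picking.

1. Use the frozen pool for this batch. For the next, mix and split the contents, freezing one part and plating the other. Take isolates, then collect all growth, including confluent regions.
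2. Extract DNA from sweeps and bead-beaten contents, and dilute from tenfold to ease inhibition.
3. Deeply sequence triplicate high-fidelity amplicons of the porA short variable region. Include blanks and a known A and B mixture to check PCR bias.
4. Call exact variants of any length, rejecting chimeras, stop codons and variants with ten or fewer total reads. Traces of B could be errors or barcode cross-talk.
5. Verify rarefaction plateaus and equalise depth by subsampling.
6. Compute Bray–Curtis dissimilarity, 1 − Σ min(pᵢ, qᵢ), between direct reads, which estimate abundance, and sweep reads, which show culturability.
7. Evaluate (1 − p)^40 using B's direct share. A tiny value signals systematic disagreement, which is worth checking locally because the general evidence is limited.

If B is plentiful, the birds are a credible source, although a shared porA type does not prove a shared strain. If it is undetected, the plant becomes more plausible and should be sampled. The forty colonies alone cannot justify the spending decision.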